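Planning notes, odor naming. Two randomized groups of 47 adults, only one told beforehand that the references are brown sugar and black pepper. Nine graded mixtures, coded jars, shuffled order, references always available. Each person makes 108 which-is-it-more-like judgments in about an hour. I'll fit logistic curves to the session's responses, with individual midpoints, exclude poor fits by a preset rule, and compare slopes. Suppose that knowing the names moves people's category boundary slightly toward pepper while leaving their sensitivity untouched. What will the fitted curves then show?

In a logistic fit, the midpoint says where the boundary lies and the slope says how sharply choices change around it. If your study ended by wrongly reporting a sensitivity difference, some step would have had to turn a change in the first into a change in the second. The usual route is pooling people with different boundaries, which flattens the group curve, but your individual midpoints prevent that.

Working backwards, the step your controls can't see is pooling over the hour within each person. If the effect of the names faded, or uninformed people gradually recognised the smells, a boundary could move during the session. The fit would read that as a shallower slope while still looking good. However, the movement would have to be comparable to the width of the person's transition zone to matter. Its variance adds to the existing response variance, so a slight shift has a very small effect, and the ever-present references help anchor the boundary.

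The other candidate is the edge of the mixture range. If the shift pushed boundaries near pure pepper, one plateau would be poorly sampled, slopes would become unstable, and your fit rule might exclude more informed participants. That needs either a large shift or a series that is already badly lopsided. A slight shift within nine mixtures spanning both references is unlikely to do it, and you would see it in the midpoints and exclusion counts.

You should therefore get curves of essentially the same steepness, with the informed group's displaced slightly toward the pepper end. Those participants will need a little more pepper before answering "pepper" half the time, so they will call intermediate mixtures "sugar" slightly more often. Your slope comparison should correctly show no difference beyond sampling noise. Compare the midpoints too, since that is where the effect lies, although a slight shift may not reach significance with 47 per group.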